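What does deleting a gene prove? Remove one that a Pseudomonas strain needs to make the iron scavenger pyoverdine, and it can stop inhibiting its neighbours. Yet pure pyoverdine barely inhibits them. Another antimicrobial activity vanishes too, possibly through shared machinery. One intervention takes away two things, and the familiar one gets the credit.

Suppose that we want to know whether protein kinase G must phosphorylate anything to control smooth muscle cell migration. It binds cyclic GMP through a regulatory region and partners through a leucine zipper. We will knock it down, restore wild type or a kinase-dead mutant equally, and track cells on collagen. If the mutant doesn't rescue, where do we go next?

Here too a single lesion carries the argument, and it may have disabled several connected functions. Phosphorylation is our pyoverdine, and partner binding could be the unnoticed second activity. We risk overrating catalysis.

That is only a suspicion for this kinase, but RNase L shows that one dead mutant can mislead, possibly for this reason: catalytic-dead R667A fails to restrain migration, while Y312A, inactivated at an activator contact, works.

We can't separate one protein's functions by purification, so we need a different route to inactivity. Substitute a single residue that contacts cyclic GMP, and also delete the catalytic domain, keeping the zipper whole. Match expression and measure each variant's activity, including basal activity. Rescue by any verified inactive variant would argue that phosphorylation is dispensable.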